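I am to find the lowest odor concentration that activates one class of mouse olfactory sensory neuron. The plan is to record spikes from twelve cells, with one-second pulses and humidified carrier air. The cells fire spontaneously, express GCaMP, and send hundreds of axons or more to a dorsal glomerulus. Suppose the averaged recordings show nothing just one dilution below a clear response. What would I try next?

My sample would be tiny beside the number of similar inputs that share a destination. When each input carries a faint response amid its own noise, reading N together improves the signal-to-noise ratio by as much as √N. A few more individual measurements buy little by comparison.

Here an extra spike per cell could vanish in my twelve records while adding up to something substantial in the bulb. If I stopped, I might call an effective concentration inert.

So flat spike records are no reason to expect flat images. In flies, terminal calcium can reveal a response that electrodes miss, probably because it pools axons. That evidence is narrow, and in mice I can only suspect the same, especially as breathing may correlate the noise. To check, I'll image the whole labeled glomerulus as one region, interleave solvent with the doubtful dilution and two stronger ones, and average repeats within each mouse. A real response should exceed solvent and rise with dose. I'll keep the spike dose-response measurements for any later treatment comparison, because altered terminal calcium alone wouldn't establish altered receptor sensitivity.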